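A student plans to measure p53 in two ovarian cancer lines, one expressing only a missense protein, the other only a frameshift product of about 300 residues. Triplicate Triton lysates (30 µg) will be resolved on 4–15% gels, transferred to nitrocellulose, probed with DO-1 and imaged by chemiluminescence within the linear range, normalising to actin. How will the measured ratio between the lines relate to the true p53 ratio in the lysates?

Comparing band intensities assumes that both proteins carry the same epitope and reach the membrane similarly, so I'll check whether a truncated p53 qualifies. DO-1 binds near the amino terminus, around residues 20–25. A frameshift product of about 300 residues should retain that site, as should a typical missense mutant. Losing tetramerisation or native folding hardly matters after SDS denaturation, so each molecule offers one equivalent epitope.

Next I wonder about transfer. The shorter product should run at roughly 35–40 kDa, against 53 kDa. Both sizes transfer well and are retained by nitrocellulose, so I'd expect only a small bias. The shorter band may lie near actin, so I'd image p53 first and detect actin separately.

Actin normalisation also assumes similar actin per microgram in both lines. A twofold difference would give a twofold error, but a modest difference is likelier, and a total-protein stain would reveal it.

I therefore expect the measured ratio to approximate the true molar p53 ratio in the lysates, provided the student quantifies each band at its own size and both are above background. If the frameshift band is much weaker, I'd read that as less protein, plausibly from nonsense-mediated decay or instability.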